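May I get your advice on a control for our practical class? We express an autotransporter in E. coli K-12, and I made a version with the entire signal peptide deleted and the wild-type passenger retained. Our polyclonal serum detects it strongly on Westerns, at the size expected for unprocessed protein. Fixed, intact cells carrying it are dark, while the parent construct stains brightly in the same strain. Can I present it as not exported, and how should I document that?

Yes, you can. Dark cells need further testing when a substitution in the passenger might have changed its fold and hidden its epitopes on the surface. Your passenger is unchanged, and the parent shows that the serum recognizes it once displayed. What you removed is the signal that sends the protein across the inner membrane, so it is expected to stay in the cytoplasm. The ordinary reading holds.

1. Grow and induce the parent, deletion and empty-vector cultures together.
2. Blot equal amounts of cells with a loading control, so that students can see the deletion construct is made. Point out the unprocessed size.
3. Fix and stain all three in parallel without permeabilizing them.
4. Photograph them at one exposure, adding phase-contrast images to show that the dark fields contain cells.
5. Confirm with a fresh culture that the deletion matches empty-vector background.

Then label it "expressed but not exported". You do not need protease shaving or a tagged version for this control.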